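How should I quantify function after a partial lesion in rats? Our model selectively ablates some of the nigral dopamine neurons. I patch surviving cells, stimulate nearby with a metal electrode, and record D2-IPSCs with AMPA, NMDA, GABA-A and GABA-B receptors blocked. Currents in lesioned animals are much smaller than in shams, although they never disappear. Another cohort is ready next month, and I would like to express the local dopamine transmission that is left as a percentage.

**Best answer:** Electrically evoked D2 currents in the midbrain can contain input from norepinephrine axons as well as dopamine neurons. A selective lesion leaves that input in place, so a raw ratio makes function look better preserved than it is. Subtracting a sulpiride trace cannot help, since both inputs use D2 receptors.

Run the same sequence in lesioned and sham rats, with one cell per slice and one train per minute. Collect three steady baseline responses. Wash in 1 µM UK14,304 for roughly eight minutes to inhibit norepinephrine axons through their α2 autoreceptors, and collect three more. Then change to 1 µM idazoxan for another eight minutes and look for recovery, which separates inhibition from a fading recording.

Using per-rat averages in UK14,304, report 100 × lesioned mean / sham mean beside the raw ratio.

The spared input may make up around half of a small response, but the evidence is thin and comes from mice. Check your own data for similar losses in picoamperes across groups, with a larger proportional loss after the lesion.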